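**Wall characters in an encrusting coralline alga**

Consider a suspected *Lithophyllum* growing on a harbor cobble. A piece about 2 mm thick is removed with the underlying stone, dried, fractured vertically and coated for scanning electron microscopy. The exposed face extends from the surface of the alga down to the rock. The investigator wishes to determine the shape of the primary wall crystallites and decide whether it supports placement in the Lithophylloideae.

Most beginners start with the plentiful perithallus. Its primary crystallites, like those of the epithallus, often appear irregular and invite a false score of "granular." Regular plates are best sought in the hypothallus.

Locate the cells against the stone at low magnification. If they are damaged, use prostrate cells overgrowing a buried conceptacle near its pore canal. Magnify the junctions between filaments and examine the outermost layer, parallel to the membrane, excluding radial rods and the lumen lining. Look for thin, packed rhomboids about 0.3–0.4 µm across. Score them face-on, since their edges resemble rods. Confirm the shape in several cells, record the tissue, and compare like with like. Without hypothallus, try epithallial and meristem side walls, treating irregular grains alone as undetermined.

Rhomboids with radial secondary rods support the Lithophylloideae but cannot establish a species. Evidence for preferring the hypothallus is sparse, laboratories report mixed outcomes, and its rhomboids may not be unique to this clade. Check the same tissue in sequenced references before relying on the assignment.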